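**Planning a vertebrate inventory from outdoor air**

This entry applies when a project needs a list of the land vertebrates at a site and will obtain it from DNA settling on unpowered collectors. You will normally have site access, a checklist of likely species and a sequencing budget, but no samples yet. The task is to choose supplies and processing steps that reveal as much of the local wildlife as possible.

Most newcomers reach for the stickiest surface available. However, plate seals generate non-specific amplicons that resist cleanup, and paraffin gauze can cost you about half the taxa.

1. **Pair dry sterile cotton gauze with DNeasy Blood & Tissue.** This matters most, since other kits can erase cotton's benefit.
2. Attach 7.5 cm squares to decontaminated steel rings on open branches, so that they intercept falling and windborne material.
3. Expose more than twelve for two days, because detections are sporadic. Preserve them at −20°C.
4. Lyse entire squares for one hour to reduce handling. Omit bead beating, as kits using it tend to recover less.
5. Elute twice with 50 µL, allowing five minutes before the first spin to release the DNA.
6. Run human-blocked mammal PCRs and general vertebrate PCRs, which complement each other. Refine from 40 cycles until bands are clean, and pool triplicates.
7. Evaluate wild taxa and their accumulation, since domestic detections can conceal poor recovery.

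These defaults are lightly tested. In new conditions, verify them using neighboring collectors of identical size and randomized extraction methods.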